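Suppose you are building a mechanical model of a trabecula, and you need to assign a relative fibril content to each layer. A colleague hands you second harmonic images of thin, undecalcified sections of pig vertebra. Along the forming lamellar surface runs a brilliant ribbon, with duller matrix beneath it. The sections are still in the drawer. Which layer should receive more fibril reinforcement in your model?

Probably the duller one should. Expect deep osteoid to be brighter than mature bone even though it holds far fewer fibrils. Ordered molecules suffice for this signal, and mineral may dim the bone. Scale reinforcement by brightness, and you build your model backwards. So take out the very sections you imaged, map their mineral by backscattered electrons, and overlay the images using osteocyte lacunae. Provisionally model the bright, mineral-poor border as osteoid. The evidence here is slim, so check it by transmission electron microscopy, and take your fibril values from that.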